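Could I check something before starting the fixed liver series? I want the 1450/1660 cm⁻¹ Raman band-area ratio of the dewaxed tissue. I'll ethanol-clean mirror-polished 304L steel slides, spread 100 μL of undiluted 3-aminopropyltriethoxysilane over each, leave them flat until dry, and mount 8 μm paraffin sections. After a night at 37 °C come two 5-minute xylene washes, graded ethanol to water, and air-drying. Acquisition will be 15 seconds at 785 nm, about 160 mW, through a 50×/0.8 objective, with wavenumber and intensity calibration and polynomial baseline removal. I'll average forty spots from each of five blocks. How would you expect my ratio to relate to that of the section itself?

The step I keep returning to is the coating. Silane adhesion normally uses a brief dip in roughly 2% solution followed by rinsing, which leaves a film too thin to matter in Raman. Your 100 μL of neat silane over a standard slide starts about 50 μm deep. Some will evaporate, but moisture will convert much of the rest into crosslinked aminopropylsiloxane, plausibly micrometres to tens of micrometres thick, which xylene and ethanol won't reliably remove.

That is comparable to your section. Light at 785 nm passes readily through 8 μm of tissue, and your objective is unlikely to exclude the layer immediately beneath, especially over a mirror. The propyl chains have CH₂ deformation bands around 1410–1460 cm⁻¹, with much less signal at 1660. Polynomial subtraction won't remove those bands, and averaging preserves the bias.

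Residual paraffin pushes the same way through its 1440 and 1460 cm⁻¹ bands. Two short xylene washes may leave some, so look for sharp peaks at 1063, 1133 and 1296 cm⁻¹.

I would expect your ratio to be higher than the section's own, probably substantially, and to vary with coating thickness. Before starting, use bare steel if the sections hold, or dip in about 2% silane in acetone, rinse and cure. Run a tissue-free coated slide through the whole process, and compare adjacent sections on coated and bare steel. Proceed once the blank is negligible near 1450 cm⁻¹, extending the dewaxing if wax peaks remain.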